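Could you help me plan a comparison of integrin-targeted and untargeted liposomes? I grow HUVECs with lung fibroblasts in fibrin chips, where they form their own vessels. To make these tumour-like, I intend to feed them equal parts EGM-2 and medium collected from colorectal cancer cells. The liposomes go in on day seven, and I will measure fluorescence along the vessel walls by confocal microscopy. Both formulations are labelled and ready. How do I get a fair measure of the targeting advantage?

Your comparison needs open vessels, so cut the conditioned medium to one-third, starting at 48 hours. Half or more boosts integrin expression further but deforms networks until delivery becomes unreliable. Drop supplemental VEGF and FGF after 24 hours, controls included, since one-third worked on that schedule. Also pilot keeping them, with and without conditioning, because some labs grow perfusable unconditioned networks that way. The limit rests on qualitative evidence from one cell line, so try lower fractions too. Before adding liposomes, choose a dose that alters vessel shape yet reliably passes 70 kDa dextran on day seven.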